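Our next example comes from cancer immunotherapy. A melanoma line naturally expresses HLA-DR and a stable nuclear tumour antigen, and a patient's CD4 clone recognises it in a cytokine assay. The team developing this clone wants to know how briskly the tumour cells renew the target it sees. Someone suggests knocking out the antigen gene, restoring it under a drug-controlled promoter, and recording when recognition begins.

They could spend days just watching the protein pool fill. Leave the pool intact and reset the surface. In lymphoblastoid cells, twenty minutes in ice-cold citrate/phosphate at pH 3.1 can erase recognition of class II as well as class I, and presentation then resumes. Melanoma would be an extension, so verify loss of recognition, viability and peptide presentation first. After the acid, neutralise, wash and put the cells back in culture. Fix successive samples and express each background-corrected response as a fraction of the untreated one. How quickly that fraction climbs is your answer.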